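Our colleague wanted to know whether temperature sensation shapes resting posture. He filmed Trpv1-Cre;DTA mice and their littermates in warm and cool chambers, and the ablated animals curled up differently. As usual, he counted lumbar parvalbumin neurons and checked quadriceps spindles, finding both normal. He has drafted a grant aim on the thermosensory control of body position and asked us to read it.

The aim is premature, because curling involves the trunk and his controls chiefly test the leg. Proprioceptors have distinct molecular identities for different muscles, and this driver captures some back proprioceptors through their embryonic Trpv1 expression. Their loss would barely move lumbar totals. In both genotypes, he should count T6-T9 parvalbumin neurons, innervated spindles and tendon organs in erector spinae, and VGLUT1 boutons on median versus lateral column motor neurons. Whether such loss alters posture is unknown, but a selective back deficit would prevent him from blaming temperature sensation alone.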